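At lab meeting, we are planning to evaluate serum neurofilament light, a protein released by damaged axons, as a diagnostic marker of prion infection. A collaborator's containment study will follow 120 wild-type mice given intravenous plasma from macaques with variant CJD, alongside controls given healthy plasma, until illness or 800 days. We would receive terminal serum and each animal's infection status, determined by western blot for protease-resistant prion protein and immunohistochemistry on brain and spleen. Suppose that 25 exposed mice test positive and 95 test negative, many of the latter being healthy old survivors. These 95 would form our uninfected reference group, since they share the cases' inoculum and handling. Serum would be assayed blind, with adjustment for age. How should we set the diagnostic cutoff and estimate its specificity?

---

The appeal of those 95 mice is that they match the cases in inoculum and handling, so let's see what could spoil them as a reference. Neurofilament rises with age, and many are old, but you are adjusting for that, which should work where the ages overlap. Blinding deals with biased measurement. Ordinary slow incubation worries me a little, though 800 days and examination of spleen as well as brain give conventional infection a good chance to show itself.

But does a negative test mean uninfected here? Those assays earned their standing in typical prion disease, usually transmitted with brain material rich in protease-resistant protein. We have a low dose from plasma, given intravenously, across a species barrier. I know as a matter of prion biology that infectivity and protease-resistant protein can come apart, especially on first passage in a new species. Animals can have transmissible neurological disease with no detectable deposits. The blot and the staining both depend on abnormal protein accumulating, so they could fail together.

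Now, you said many of the negatives are healthy survivors, which suggests that some became ill. They may have had ordinary diseases of age, but some could have atypical prion disease, perhaps in the spinal cord, which isn't being examined. Their neurofilament would be high for the very reason we want to detect. A cutoff at the 95th percentile depends on roughly the top five animals, so a handful could raise it and cost us sensitivity, or be counted wrongly as false positives. Keeping only healthy survivors would flatter specificity without proving them uninfected.

I can't say that hidden infection is present, but I'm confident these tests cannot exclude it. I would set the age-adjusted cutoff in the mice given healthy plasma, including those with unrelated illness, and estimate specificity there by cross-validation, with a confidence interval. The 25 positives give us sensitivity for conventionally confirmed infection. The 95 should be reported separately, with their clinical state, as exposed animals of unresolved infection status.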